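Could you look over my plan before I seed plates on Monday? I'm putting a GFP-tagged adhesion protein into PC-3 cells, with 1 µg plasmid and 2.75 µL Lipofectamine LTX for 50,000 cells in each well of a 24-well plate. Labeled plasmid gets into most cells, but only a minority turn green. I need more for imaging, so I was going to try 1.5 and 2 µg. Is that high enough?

Go the other way, because 1 µg may already be well past the optimum. PC-3 reacts strongly to foreign DNA, and that response probably suppresses expression.

Set up triplicates at 1, 0.5, 0.25, 0.1 and 0.05 µg. Keep the full 2.75 µL of lipid throughout, and don't replace the missing mass with empty vector, which the cells can also sense. Count green cells at 24 and 48 hours, then take the smallest dose on the plateau, probably around 0.1 µg. The evidence is narrow and the mechanism unproven, so let your own plate decide.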